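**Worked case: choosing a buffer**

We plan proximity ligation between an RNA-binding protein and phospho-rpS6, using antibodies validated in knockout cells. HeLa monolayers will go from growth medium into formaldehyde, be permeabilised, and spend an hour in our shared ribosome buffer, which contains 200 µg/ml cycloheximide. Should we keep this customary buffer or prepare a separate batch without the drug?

Nonspecific antibody binding is the obvious concern, but the knockout validation addresses it.

A long, concentrated drug exposure resembles the handling that makes cells change before they are measured. Such a response, however, requires working cellular machinery. In living HeLa cells, this dose and duration can reduce the dots, as emetine can, alongside eIF2α phosphorylation. Initiation arrest probably alters the association, which is why live cells are given only 100 µg/ml for 15 minutes.

Here formaldehyde comes first. By the time cycloheximide arrives, translation and signalling have ended and the proteins are crosslinked. The drug cannot provoke the response that accompanies loss of signal. Keep the customary buffer, complete the hour, and continue to blocking and antibody incubation as usual.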